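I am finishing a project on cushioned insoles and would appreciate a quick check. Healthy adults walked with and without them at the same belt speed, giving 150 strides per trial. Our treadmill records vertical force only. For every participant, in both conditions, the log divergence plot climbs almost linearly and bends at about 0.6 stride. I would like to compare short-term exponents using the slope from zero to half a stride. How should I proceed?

Go ahead with your half-stride fit. A fixed window causes trouble when the curves being compared finish rising at different times, so that it includes a plateau in one and only the beginning of the climb in another. That is a real concern when vertical force is analysed beside centre of pressure, which can keep rising for two strides or more.

You have one signal, and its bend falls at the same place in every trial, just beyond your endpoint. Your window therefore covers most of the rapid rise, and the same part of it, with and without insoles.

Keep the resampling and embedding procedure consistent between conditions. For each trial, regress mean natural-log separation on time from 0 to 0.5 stride and record the slope as the exponent per stride. Subtract each person's value without insoles from their value with insoles, then report the mean difference and its confidence interval. State the window and belt speed, and show a representative curve with its fitted line so readers can see what was measured.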